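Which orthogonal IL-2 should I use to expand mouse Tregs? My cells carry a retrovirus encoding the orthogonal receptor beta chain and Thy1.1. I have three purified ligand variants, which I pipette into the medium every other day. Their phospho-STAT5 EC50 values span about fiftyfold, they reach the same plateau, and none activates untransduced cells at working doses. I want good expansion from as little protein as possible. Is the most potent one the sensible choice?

Best answer: Yes. Potency can mislead when a cytokine is expressed as a fusion to its own receptor. In that arrangement, a weak variant may sustain signaling while a strong one leaves cells nearly starved. Your cells express the receptor alone and get their ligand from the medium, so your titrations already measure the format you will use. Take the most potent variant, dose it near the start of its plateau, and confirm expansion with viable Thy1.1-positive counts. A weaker variant would simply require more protein.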